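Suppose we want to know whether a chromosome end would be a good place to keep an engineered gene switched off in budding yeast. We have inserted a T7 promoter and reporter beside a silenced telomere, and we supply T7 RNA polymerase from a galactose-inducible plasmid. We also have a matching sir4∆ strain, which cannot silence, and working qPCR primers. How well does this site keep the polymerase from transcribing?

The customary move is to grow both strains in galactose throughout, and it can make a strong barrier look feeble. Silenced chromatin leaks under prolonged exposure to this polymerase, so protection on the order of a hundredfold can read as just a fewfold. Perhaps the enzyme exploits brief openings during replication, although that is unproven.

So keep your cells away from galactose, even on plates. Grow three cultures per strain in selective medium with 2% raffinose, since glucose would delay induction. At OD600 0.7, take an uninduced sample and add galactose to 2%. Freeze pellets after 0.5, 1, 2, 4 and 8 hours, diluting with warm galactose medium to hold the density steady.

Run random-primed RT-qPCR on total RNA, normalize the reporter to a control transcript, and divide the sir4∆ value by the SIR+ value at each time. Check by immunoblot that polymerase levels match.

Which time do you quote? Two hours suits the silent locus HMR, but your telomere may differ. Pick an early point when the mutant signal is strong and SIR+ is still near baseline, and state it with your ratio.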